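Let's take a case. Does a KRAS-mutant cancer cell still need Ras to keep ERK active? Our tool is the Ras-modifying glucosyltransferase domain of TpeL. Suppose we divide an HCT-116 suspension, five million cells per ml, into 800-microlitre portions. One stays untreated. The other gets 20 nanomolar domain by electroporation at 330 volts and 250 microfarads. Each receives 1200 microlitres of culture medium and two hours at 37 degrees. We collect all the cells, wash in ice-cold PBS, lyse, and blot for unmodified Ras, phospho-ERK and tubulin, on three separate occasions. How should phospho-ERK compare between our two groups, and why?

I start with what the phospho-ERK band reports: the balance between MEK and ERK phosphatases at lysis. That phosphate turns over within minutes, so two hours is ample for a loss of upstream drive to show. HCT-116 carries KRAS G13D, which favours the GTP-bound state but still has to bind Raf to signal. TpeL glycosylates Ras at threonine 35 in the effector region, blocking that interaction, and the mutation leaves this site intact.

Only the treated cells are pulsed, so I wonder what I would see if the enzyme did nothing. Could electroporation alone lower phospho-ERK? It causes ion leakage, ATP loss and some death, and collecting all the cells includes damaged ones. But assuming a 4 mm cuvette, this is roughly 800 volts per centimetre for milliseconds, an ordinary mammalian setting. Survivors reseal within minutes and have two hours in medium to recover, and such stress tends to activate ERK transiently. To mimic a strong loss, most of the tubulin-containing material would have to come from cells unable to signal, which seems unlikely, particularly as ruptured cells lose soluble tubulin too. A pulse-only sample would measure any modest contribution.

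The Ras blot also helps me tell these explanations apart. An antibody specific for unmodified Ras loses binding when the sugar is attached, so successful delivery should weaken that band relative to tubulin. The pulse alone should leave it intact. Although only part of the 20 nanomolar enzyme will enter, each molecule can modify many Ras molecules.

I therefore expect markedly lower phospho-ERK in the TpeL-treated cells than in the untreated cells, alongside reduced unmodified Ras and similar tubulin, with some residual signal from cells that took up little enzyme. These cells still need functional Ras to keep ERK active, although the experiment does not single out mutant KRAS, since TpeL also modifies the other Ras isoforms.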